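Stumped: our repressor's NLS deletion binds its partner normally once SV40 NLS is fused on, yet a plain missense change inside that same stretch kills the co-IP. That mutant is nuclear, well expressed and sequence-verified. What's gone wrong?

Probably nothing has gone wrong technically. My best bet is that the stretch helps bind the partner as well as driving import, and the SV40 NLS replaces both jobs. Both are presumably short basic patches, and an acidic surface on the partner may accept either, even with SV40 fused far from the native site. Your missense mutant would then retain enough signal for import while losing the contact, with no SV40 NLS to cover for it. If the stretch fits the classical K(K/R)X(K/R) core, check whether your change falls at X. That position matters least to importin but can still matter to a partner.

The other main possibility is that the stretch is dispensable, but the new residue actively interferes. A proline, a bulky side chain or a reversed charge can disrupt a neighboring interface in a way that deletion doesn't. This becomes the favorite if your missense construct already carries SV40 NLS. Less likely, the mutant is nuclear but stuck in a poorly extracted pool, so blot the soluble IP input and pellet, and add benzonase if it is being left behind.

The quickest test is to fuse SV40 NLS to the missense mutant in exactly the position used for the deletion. Restored binding points to substitution by the tag. Alongside it, change the same residue to alanine (if it isn't already) and to something conservative, with no added NLS, and image both. If they stay nuclear and also lose binding, that supports a role beyond import. If they bind while the SV40 fusion stays dead, the side chain your missense introduced is probably the problem, and you should use gentler substitutions for mapping.

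I would also compare wild type, the missense mutant, and the deletion with and without SV40 NLS in a pulldown where location can't matter. Mix separately expressed bait and partner lysates, keeping salt near 150 mM and including benzonase, since basic patches readily associate through nucleic acids. If the bare deletion binds, the stretch really is dispensable. If it binds only with SV40 attached, the tag is supplying the contact.

Should that remain ambiguous, use purified proteins, which also excludes bridging by importins. Until then, don't take the rescued deletion as evidence that this region is needed only for import.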